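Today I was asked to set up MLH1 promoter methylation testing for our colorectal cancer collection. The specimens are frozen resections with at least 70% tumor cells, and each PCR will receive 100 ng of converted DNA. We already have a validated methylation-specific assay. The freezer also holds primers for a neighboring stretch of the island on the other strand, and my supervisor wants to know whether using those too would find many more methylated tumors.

Most people would just run the validated assay and expect the neighboring one to agree. I would question that with a few nanograms of fragmented urine DNA, where each assay samples its own handful of tumor molecules and they often detect different patients. But 100 ng from tumor-rich frozen tissue supplies thousands of tumor templates for either target, so chance dropout is negligible. Since methylation usually spans the island and both strands, the calls should largely coincide. I will use the validated assay alone, with our normal conversion and methylation controls.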